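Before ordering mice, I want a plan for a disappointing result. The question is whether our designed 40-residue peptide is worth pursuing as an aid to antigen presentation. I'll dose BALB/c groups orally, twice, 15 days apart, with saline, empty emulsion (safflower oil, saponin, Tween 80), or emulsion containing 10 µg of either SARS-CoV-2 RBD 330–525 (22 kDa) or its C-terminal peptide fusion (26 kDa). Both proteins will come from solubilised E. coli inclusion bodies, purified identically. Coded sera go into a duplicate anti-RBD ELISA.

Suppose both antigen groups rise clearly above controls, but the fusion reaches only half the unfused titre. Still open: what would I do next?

Equal masses give slightly unequal doses. Ten micrograms is about 0.45 nmol of RBD but 0.38 nmol of fusion, a 15% shortfall. Assuming a roughly proportional response, correction moves the titre ratio from 0.5 to about 0.6. Concealing even a twofold benefit would therefore require a further handicap of three- to fourfold.

Altered folding could supply a handicap, since this domain has four disulfides and its last cysteine lies at the fusion junction. However, both proteins come from solubilised inclusion bodies, so both are probably conformationally mixed already, and both then face stomach acid and proteases. Polyclonal antibodies can also recognise linear epitopes. Hiding a useful effect would require the fusion to lose roughly 70% of its effective antigen relative to its partner. That is possible with marked aggregation or disulfide scrambling, but nothing described points to it, and such a penalty would itself count against the construct.

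Digestion probably removes most of each dose, yet both groups responding shows that enough survives to immunise. The gap between them is only one twofold dilution step, which supports a lack of benefit better than it supports active suppression.

The result should be read as no improvement in antibody response from this fusion by this route, and the next step is to deprioritise it. Retained protein can be compared cheaply by soluble recovery and non-reducing SDS-PAGE, with reformulation justified only by a severalfold disparity. Since titre measures presentation indirectly, any remaining interest belongs in an equimolar antigen-presentation assay with RBD-specific T cells, before more mice are used.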